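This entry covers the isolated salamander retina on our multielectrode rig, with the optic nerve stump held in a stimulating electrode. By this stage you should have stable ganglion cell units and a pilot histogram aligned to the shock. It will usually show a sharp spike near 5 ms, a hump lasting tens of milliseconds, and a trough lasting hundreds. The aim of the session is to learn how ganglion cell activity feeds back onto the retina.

Most people begin by shocking the bath and picking out cells without antidromic spikes, then assign the hump to gap junctions. Neither check excludes a change in excitability caused by nerve stimulation, so this can greatly overstate coupling. Step 3 matters most.

1. **Collect a baseline.** Choose units above 1 Hz, since a trough requires ongoing firing. Give 100–200 shocks in darkness, 1–1.5 seconds apart.

2. **Score the phases separately.** Their causes may differ. Set bin edges at 0, 10, 20, 40, 80, 160, 320 and 640 ms. Test each rate against the 320 ms preceding the shock by bootstrapping trials, with Bonferroni correction. Verify antidromic latency in raw traces before calling the first bin direct activation.

3. **Block gap junctions in the same units.** Repeat in 100 µM meclofenamic acid. Expect the trough to vanish and the hump to remain. Loss of the trough is your check that the drug acted. Do not assign a surviving hump to coupling.

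4. **Block inhibition separately.** Use 100 µM picrotoxin and 1 µM strychnine. A trough sensitive to both treatments points to coupled inhibitory amacrine cells.

5. **Shift excitability.** Raise potassium to 13 mM, replacing sodium. Confirm a steady antidromic fraction, so that recruitment is comparable. More units with humps is only suggestive, because potassium also changes the network and which units qualify.

6. **If using flicker, examine gain.** At each delay, fit spike probability against the filtered stimulus with a sigmoid, leaving both bounds free. A raised floor indicates nonspecific firing, and a lowered ceiling indicates reduced gain.

7. **Limit the claim.** Without drugs, leave the hump's mechanism open. If it survives blockade, call a transient change in intrinsic excitability plausible. The evidence is thin and indirect, and incomplete block, excitatory transmission and efferent fibers remain possible. Check units lacking antidromic spikes separately before extending the claim to them.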